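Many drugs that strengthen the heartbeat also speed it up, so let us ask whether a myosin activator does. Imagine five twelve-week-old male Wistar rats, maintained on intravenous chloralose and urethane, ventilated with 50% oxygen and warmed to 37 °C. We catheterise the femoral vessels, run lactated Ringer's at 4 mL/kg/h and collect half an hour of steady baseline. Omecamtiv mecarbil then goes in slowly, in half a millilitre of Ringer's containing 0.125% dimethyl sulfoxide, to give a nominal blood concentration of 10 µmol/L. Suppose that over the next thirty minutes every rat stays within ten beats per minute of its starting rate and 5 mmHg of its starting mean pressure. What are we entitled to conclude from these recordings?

Each rat serves as its own control, and against a typical rate of roughly 350 to 400 beats per minute, ten beats is under 3%, about the ordinary drift of a stable preparation. The steady pressure helps too, since it gives us no reason to think that a rise in pressure triggered reflex slowing and hid a direct acceleration.

We might wonder whether the dimethyl sulfoxide had an effect that cancelled the drug's. Half a millilitre at 0.125% contains about 0.6 µL of solvent, roughly 2 mg/kg, or 0.003% once mixed into some 22 mL of blood. Cardiovascular effects generally require doses around a hundred times larger or more, so we can dismiss that possibility. The fluid itself amounts to only about 2% of blood volume, given slowly.

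Our conclusion should follow what we measured. We recorded rate and pressure, so we have not demonstrated a stronger contraction here, and 10 µmol/L describes the nominal dose, since the circulating concentration will fall as the drug enters the tissues. Within that scope, five animals agreeing so closely give a clear answer. At this dose, in anaesthetised male rats, omecamtiv mecarbil did not appreciably change heart rate or mean arterial pressure over thirty minutes.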